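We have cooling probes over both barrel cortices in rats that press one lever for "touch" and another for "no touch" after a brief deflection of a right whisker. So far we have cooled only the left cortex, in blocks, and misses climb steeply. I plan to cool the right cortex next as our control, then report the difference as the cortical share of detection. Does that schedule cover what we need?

Add blocks that cool both sides together. Inactivating the left alone can push rats toward "no touch", and the right alone toward "touch", so your control could inflate the difference.

Run left, right, bilateral and warm blocks, matching temperature per probe and including zero-amplitude trials. Compare each with warm blocks. If the opposing shifts in false alarms cancel bilaterally, estimate the cortical share from the remaining loss of psychometric slope, which may be modest.

Evidence across labs is mixed, so test that cancellation with your probes, and record to confirm suppression.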